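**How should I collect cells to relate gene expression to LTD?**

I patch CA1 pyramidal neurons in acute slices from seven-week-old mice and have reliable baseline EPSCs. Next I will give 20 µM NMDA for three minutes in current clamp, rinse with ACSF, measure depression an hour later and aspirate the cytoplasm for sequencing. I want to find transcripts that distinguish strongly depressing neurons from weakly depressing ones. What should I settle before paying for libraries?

**Best answer:** Change how induction ends. Rinsing alone can leave some neurons permanently depolarized, probably through residual NMDA, so your libraries could overrepresent resistant cells.

Go straight from NMDA into 100 µM APV for five minutes, using a primed line with a matched delay, then resume ACSF. Include 1.3 mM Mg²⁺ and 1 mmol/L ascorbate throughout. Blocking the receptors at this point still allows LTD. Sequence time-matched cells given only APV as controls.

How often plain rinsing fails is unmeasured, so tally cells that never repolarize in each group before ordering libraries.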